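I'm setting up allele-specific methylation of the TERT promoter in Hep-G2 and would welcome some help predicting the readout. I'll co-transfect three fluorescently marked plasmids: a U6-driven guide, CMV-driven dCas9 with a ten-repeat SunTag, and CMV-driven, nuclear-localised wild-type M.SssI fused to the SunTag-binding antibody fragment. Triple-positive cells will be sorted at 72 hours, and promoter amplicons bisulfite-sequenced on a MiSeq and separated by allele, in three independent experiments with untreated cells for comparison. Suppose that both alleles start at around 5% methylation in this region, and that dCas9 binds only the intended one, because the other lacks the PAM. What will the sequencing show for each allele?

Your PAM difference controls where dCas9 binds, so the question is whether methylation depends on that binding. SunTag recruitment works best with effectors that do little until they are concentrated at a site, such as activation domains or the relatively weak DNMT3A catalytic domain. It relies on the unrecruited protein being fairly quiet.

Wild-type M.SssI lacks that property. It is a highly active bacterial enzyme that binds DNA by itself, needs no partner, and can methylate successive CpGs processively. You are expressing it as a separate nuclear protein from CMV, and sorting for cells that took up all three plasmids. Each bound SunTag offers ten places, against a nuclear pool of, very roughly, many thousands of enzyme molecules. Those can reach either allele without a PAM. For selectivity to survive, they would have to leave an accessible, CpG-rich promoter largely untouched for up to three days, which is unlikely. Recruitment may give the intended allele a head start, but its methylation will plateau while the other catches up.

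Untreated cells won't identify the cause, because they lack both the enzyme and the guide. A large rise on the intended allele would look like successful targeting even if any guide would have produced it.

I expect both alleles to rise well above 5%, probably to many tens of percent, with little difference or only a modest lead for the targeted one. Untreated cells should stay near 5%. To get selectivity, use an attenuated enzyme such as M.SssI Q147L, or a DNMT3A-based effector, and reduce its expression. Include scrambled-guide and catalytically inactive controls sorted with the same gates, and try an earlier harvest. You want conditions where both the PAM-less allele and the scrambled-guide sample remain near baseline.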